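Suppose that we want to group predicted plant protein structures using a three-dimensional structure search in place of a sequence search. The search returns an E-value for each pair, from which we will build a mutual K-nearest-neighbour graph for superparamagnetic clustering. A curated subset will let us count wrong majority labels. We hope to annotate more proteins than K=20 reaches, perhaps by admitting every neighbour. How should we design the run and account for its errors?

Begin with how an assignment arises. An edge exists when two proteins each rank the other within their nearest K. Raising K can add edges anywhere, including between proteins already clustered. A fresh run then recalculates every membership and majority label.

Divide the scored proteins into those clustered in both runs (S), only in the new run (G), and only in the old run (L). Then

old errors = old(S) + old(L),

new errors = new(S) + new(G),

increase = [new(S) − old(S)] + new(G) − old(L).

Blaming newcomers ignores the bracketed term. For PDB sequences scored against SCOP, that term makes up most of the increase from K=20 to all neighbours, for reasons still unresolved. Its share in a structure-search graph has to be measured.

Freezing assignments prevents later rounds from dismantling earlier groups. The following procedure improves coverage and accuracy over K=20 on PDB and SwissProt sequences, and is the place to start here.

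1. Remove pairs with E above 0.1, and define d = −1/log10(E).
2. Build the mutual graph at K=2.
3. Scan temperatures from 0.0001 to 2 at intervals of 0.01, using 20 spin states and 200 warm-started iterations each. Join neighbours whose spin correlation exceeds 0.5.
4. Identify leaves, the clusters that melt without splitting into two or more subclusters of at least three members, and freeze them.
5. Substitute for each leaf the member that minimises the sum of distances to the others.
6. Pool these with the unassigned proteins and repeat steps 3 to 5 at K=6, 20, 64 and all neighbours.
7. Expand each representative back into its members.

On the curated subset, compare the result with fixed K=20 by evaluating S, G and L separately. Also count clusters per known family, because pure fragments score well. Make the staged run the working design, and transfer its labels once that comparison confirms acceptable accuracy.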